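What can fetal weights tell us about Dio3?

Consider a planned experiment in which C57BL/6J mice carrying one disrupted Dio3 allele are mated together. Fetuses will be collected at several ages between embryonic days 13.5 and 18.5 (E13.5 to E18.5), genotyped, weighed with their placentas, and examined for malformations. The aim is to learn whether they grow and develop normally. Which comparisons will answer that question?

**Step 1. Write down what sets a weight.** At one age, let

weight = B + C + G + L + e.

B is the mean for offspring of wild-type parents, C is any shift common to intercross fetuses, and G is the effect of the fetus's genotype, zero for wild types. L and e are random litter and individual variation.

**Step 2. Subtract siblings.** A null minus its wild-type littermate leaves G plus noise. This correctly estimates the genotype effect, but C vanishes however large it is.

**Step 3. See what was lost.** In this line at E13.5–14.5, G is about zero and C is negative: all three genotypes are similarly light. Their placentas are also heavy. Sibling comparisons detect neither change.

**Step 4. Recover C.** Wild-type × wild-type matings supply B, so on average

C = intercross wild-type weight − weight of fetuses from wild-type parents.

Run these matings concurrently, with same-colony breeders matched for age and parity, since any mismatch enters the estimate. Use litter means, because siblings share L.

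**Step 5. Preserve four groups.** Pooling equal numbers from the two wild-type groups gives B + C/2, which represents neither.

**Step 6. Repeat at every age.** By E18.5, intercross fetuses are heavier, nulls only slightly, and placentas differ little. Averaging over ages would mix opposite signs.

**Step 7. Extend the reasoning to anatomy.** Some wild-type littermates have palate and heart defects, although nulls fare worst. Score all four groups, plot defects against weight, and examine near-term fetuses without presuming recovery.

**Step 8. Verify the gap.** Subtraction cannot identify its cause, for which hormone exposure and breeder background are both candidates. Recheck with tightly timed matings and the heterozygotes' wild-type siblings as control parents. A maternal or hormonal explanation additionally requires reciprocal heterozygote × wild-type crosses and hormone assays.

Collect both crosses at each age, and report both baselines wherever the gap persists.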